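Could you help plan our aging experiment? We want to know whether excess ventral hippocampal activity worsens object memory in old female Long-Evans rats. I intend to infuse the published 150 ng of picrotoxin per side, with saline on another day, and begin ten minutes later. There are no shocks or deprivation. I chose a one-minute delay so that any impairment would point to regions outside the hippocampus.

Start with a dose pilot. Even in unstressed rats, that amount can cause seizure signs in the majority and shorten sample exploration, either of which could resemble poor memory. Dropping to 100 ng may not help. Labs disagree, and this guidance rests on male Lister hooded rats, so check your females and lower the dose if signs occur.

Observe continuously, especially 5–30 minutes after infusion, noting wet dog shakes, facial twitches, wild running, clonus and falling. You would need electrophysiology to exclude nonconvulsive events.

Decide now to exclude rats that convulse or explore for under 5 seconds in either phase, but report everyone's signs. See whether milder signs predict impairment, and compare sampling and line crossings with saline.

Then compare (novel − familiar)/(novel + familiar) across treatments, followed by the treatment-by-object interaction and separate object times.

Your delay does not bypass the hippocampus, because dorsal inactivation can disrupt performance at one minute. Add counterbalanced muscimol sessions to test your site.

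If signs or poorer sampling accompany the effect, call it impaired novelty preference and name them.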